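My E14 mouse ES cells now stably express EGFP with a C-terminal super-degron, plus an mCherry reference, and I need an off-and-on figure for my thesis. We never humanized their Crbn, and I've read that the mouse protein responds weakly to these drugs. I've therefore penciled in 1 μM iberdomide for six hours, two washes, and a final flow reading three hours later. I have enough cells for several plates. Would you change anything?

I would drop to 10 nM and keep measuring until the next day. Your current schedule would probably produce a convincing but misleading figure. After 1 μM, or even 100 nM, EGFP is up at three hours and down again at six, and the second wash doesn't prevent it.

Mouse CRBN handles this reporter well. At 10 nM its half-life is around half an hour, and a hundred times more drug removes only a little extra.

Treat for six hours, bracketing 10 nM with 1, 3 and 30 nM, and wash out all four. Nobody has mapped where the relapse starts between 10 and 100 nM, so watch the top dose closely. Include washed vehicle wells and wells left in drug.

Read before dosing, then 0, 3, 6 and 24 hours after washout. Plot (EGFP − background)/mCherry relative to vehicle, using geometric means from the mCherry-positive gate. Use the lowest dose that gives a clear "off" and keeps its three-hour gain. Your "on" will probably be about 70% of baseline, both at three hours and a day later.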